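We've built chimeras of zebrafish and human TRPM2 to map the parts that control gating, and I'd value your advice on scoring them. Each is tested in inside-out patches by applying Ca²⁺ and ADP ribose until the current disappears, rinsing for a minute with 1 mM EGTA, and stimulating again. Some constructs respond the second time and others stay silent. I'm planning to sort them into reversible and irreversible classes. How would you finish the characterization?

That sorting could label a chimera irreversible when it merely binds Ca²⁺ more tightly once inactivated. Recovery runs at roughly k₀ / (1 + [Ca²⁺]/K), where k₀ is the rate without Ca²⁺ and K is the inactivated state's apparent dissociation constant. Your rinse leaves about 1 nM, apparently enough to keep the human parent shut.

Retest the silent constructs at low picomolar Ca²⁺, using 140 mM Na-gluconate, 10 mM PIPES and 10 mM CDTA, pH 7.1. Add no Mg²⁺, since it competes for CDTA, and no ADP ribose, since it slows recovery. Keep 10 µM dioctanoyl-PIP₂ and 200 µM AMP in every bath.

Give each patch matched EGTA and CDTA rinses, in that order, each followed by a 1–2 s stimulus. Include zebrafish channels as a positive control. Score constructs as recovering in EGTA, recovering only in CDTA, or showing no detected recovery. The middle class suggests Ca²⁺ trapping, and its recovery may be partial. The human evidence is only qualitative, so let these paired rinses decide for each chimera.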